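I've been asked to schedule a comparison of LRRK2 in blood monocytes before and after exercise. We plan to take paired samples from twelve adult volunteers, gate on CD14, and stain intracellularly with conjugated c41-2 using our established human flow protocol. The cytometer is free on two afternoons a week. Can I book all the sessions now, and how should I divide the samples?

Booking everything commits us to one fixed level of sensitivity. That goes wrong when a method was established on a strong source and is then applied to a weaker one, whose real signal never clears background. Wild-type mouse cells can fail this way, probably through scarcity, as cultured mouse macrophages have about a fifth of the human amount. Mouse work therefore calls for Lrrk2 BAC transgenics alongside knockouts, rather than a hunt for clones.

My samples, though, come from people. Human monocytes are the very cells this stain resolves, so there is no step down in abundance. I'll book the sessions with our usual controls, process each volunteer's pair together, and analyse the paired differences.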